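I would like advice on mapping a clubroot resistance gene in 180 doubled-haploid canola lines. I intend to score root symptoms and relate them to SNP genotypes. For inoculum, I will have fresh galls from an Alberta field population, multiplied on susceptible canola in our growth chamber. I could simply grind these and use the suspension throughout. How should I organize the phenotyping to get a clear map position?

Settle the inoculum first. One gall can contain several races, so a line carrying your gene could resist part of the suspension and still become diseased, blurring the map.

Save some gall for DNA and identify markers with two alleles. Digest the rest with cellulase and pectolyase, pick intact spore-filled cells, and wash away all visible loose spores. Break each cell with beads and apply its contents to one pot of susceptible seedlings. About nine in ten pots should develop galls, and these isolates are usually almost pure, even from a very mixed source. Genotype every one after five weeks, because there are occasional exceptions.

I expect cells to be your most productive route, but set up about ten pots each of cells, single spores and bulk spores matched to a cell's count. Equally uniform galls from the bulk dose would persuade me to try plain dilution. Single spores giving as many clean isolates would also remove my preference.

Test several verified isolates on both parents, and phenotype the 180 lines with one that clearly separates them.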